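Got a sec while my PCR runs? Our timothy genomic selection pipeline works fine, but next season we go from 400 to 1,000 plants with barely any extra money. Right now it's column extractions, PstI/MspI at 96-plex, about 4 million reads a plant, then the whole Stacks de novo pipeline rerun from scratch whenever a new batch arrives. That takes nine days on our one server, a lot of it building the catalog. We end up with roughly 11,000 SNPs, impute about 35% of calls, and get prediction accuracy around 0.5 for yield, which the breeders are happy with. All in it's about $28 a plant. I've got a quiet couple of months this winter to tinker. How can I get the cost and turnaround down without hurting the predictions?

I'd stop rebuilding the catalog, sequence each plant less deeply and drop the columns. A flat budget means about $11 a plant, which is a stretch, but $15 or so seems plausible, depending on your sequencing quotes.

I'd spend the winter in this order:

- Freeze the reference. Export your catalog consensus tags, collapse those at least 98% identical so both alleles map to one tag, then align new batches with BWA and genotype your known SNPs. That should take a day or two. Recall the original 400 the same way so the training data match, and rebuild only when new germplasm arrives. For those rebuilds, running ustacks with -m 1 on the plants' pooled consensus sequences can be lighter than cstacks, but compare the two on a subset first.
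- Find out how few reads you need. Downsample existing data to 2, 1.5 and 1 million reads a plant, then repeat calling, imputation and cross-validation with identical folds. Keep the training plants at full depth to mimic next season. My bet is that 2 million loses little.
- Try allele read fractions or genotype probabilities, for example from polyRAD. Hard dosage calls are unreliable in a hexaploid at low depth, so this may buy you a further cut.
- Switch to plate-based CTAB or homemade magnetic bead extractions. Test 24 to 48 previously genotyped plants first, checking digestion and evenness of read counts, and try half-volume library reactions alongside.
- Pool 192 or 384 plants to suit the new depth. Adding an indexed PCR primer per plate can let you reuse your 96 barcodes. Keep the enzymes and size selection unchanged to preserve marker overlap.

If that still costs too much, get a quote for a targeted panel of 2,000 to 3,000 SNPs, after testing that subset in your model. It gives less missing data, but the setup cost needs several seasons to pay back. If the breeders mainly select among families, sequencing family pools is cheaper still, though you lose selection within them.

Before the big run, sequence the pools shallowly and rebalance them, since weak samples suffer most at lower depth. Include two previously genotyped controls per plate to catch batch effects.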